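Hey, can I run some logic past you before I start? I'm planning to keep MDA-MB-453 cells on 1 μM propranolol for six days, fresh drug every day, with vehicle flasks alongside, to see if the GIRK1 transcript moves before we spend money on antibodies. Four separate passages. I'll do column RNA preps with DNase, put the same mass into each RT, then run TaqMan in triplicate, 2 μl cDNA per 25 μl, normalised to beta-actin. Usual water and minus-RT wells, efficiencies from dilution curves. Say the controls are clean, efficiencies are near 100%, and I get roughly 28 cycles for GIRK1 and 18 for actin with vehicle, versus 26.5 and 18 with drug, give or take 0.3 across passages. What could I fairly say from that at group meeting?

The number I'd look at first is actin sitting at 18 in both arms. Six days of a drug could plausibly change growth or the cytoskeleton, and with a single reference gene, a fall in actin would look like a rise in GIRK1. To explain your result, though, actin would have to drop nearly threefold, which would put it at about 19.5 cycles. You're loading equal RNA mass, and it hasn't moved. Could extra template in the treated samples be masking that drop? You'd need nearly three times as much cDNA, almost exactly cancelling the fall in actin, in four separate passages. That's far-fetched, and the whole shift is already there in the raw GIRK1 values, so I'm comfortable with the normalisation.

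Your ΔCt goes from 10 with vehicle to 8.5 with propranolol, giving a ΔΔCt of −1.5. At near 100% efficiency, that's about a 2.8-fold increase. Allowing 0.3 cycles either way gives roughly 2.3- to 3.5-fold, though that's a guide to the spread and not a confidence interval. The shift is about five times your passage-to-passage variation, and cycles of 26 to 28 are well within the reliable range for TaqMan.

For the slide, average the technical triplicates, show the four passages as paired points, and run a paired t-test on the ΔCt values with n = 4.

At group meeting you could say, "Six days of 1 μM propranolol raised steady-state GIRK1 mRNA about 2.8-fold relative to vehicle in MDA-MB-453 cells, across four passages, with beta-actin unchanged." Whether the protein follows is the natural next question, and a result like that would be a good reason to order the antibodies.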